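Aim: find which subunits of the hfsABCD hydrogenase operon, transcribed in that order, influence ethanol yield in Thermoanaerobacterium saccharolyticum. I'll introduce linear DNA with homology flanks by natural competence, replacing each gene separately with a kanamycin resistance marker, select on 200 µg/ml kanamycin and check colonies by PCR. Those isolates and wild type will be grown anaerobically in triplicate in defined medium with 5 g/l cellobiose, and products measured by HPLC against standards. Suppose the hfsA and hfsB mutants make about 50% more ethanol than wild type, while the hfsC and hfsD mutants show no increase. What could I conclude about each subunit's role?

Marker replacement reports cleanly on one gene when that gene is transcribed independently. Here four genes share a transcript, so a cassette can alter everything downstream by interrupting transcription, breaking translational coupling or supplying its own promoter. Colony PCR confirms the insertion but reveals none of these effects.

For hfsB, the concern is small. If its phenotype came from reduced hfsC or hfsD expression, deleting those genes should also raise ethanol, and it does not. For hfsA, that reassurance is missing. Its cassette sits immediately upstream of hfsB, whose loss gives the same 50% increase. Substantially reduced hfsB expression is quite plausible and would explain the whole result.

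The data therefore support loss of hfsB as the likely cause of higher ethanol production, and show that neither hfsC nor hfsD disruption raises it under these conditions, although both could still matter for hydrogen production. The role of hfsA remains unresolved, because it may act itself or its replacement may simply silence hfsB. An in-frame, markerless hfsA deletion with hfsB expression checked would decide this. Alternatively, the existing hfsA mutant can be complemented with each gene separately: rescue by hfsA implicates that subunit, whereas rescue by hfsB alone indicates polarity.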